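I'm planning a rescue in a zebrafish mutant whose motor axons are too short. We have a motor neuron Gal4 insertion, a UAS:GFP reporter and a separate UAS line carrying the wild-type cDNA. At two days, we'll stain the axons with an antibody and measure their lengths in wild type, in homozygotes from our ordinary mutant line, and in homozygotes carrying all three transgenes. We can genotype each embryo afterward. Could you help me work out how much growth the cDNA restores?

Add one group before you start: mutants carrying the Gal4 insertion and the reporter without the cDNA. In flies, a driver chromosome can itself make a mutant phenotype considerably worse. That may or may not be true of your fish line, but it is reason to match the groups. If the driver shortened mutant axons while the cDNA lengthened them, a comparison with your ordinary mutant line could show nothing despite a working rescue.

1. Arrange the cross so that the cDNA segregates among siblings. Both the baseline mutants and the rescue mutants should inherit one copy of the same driver chromosome and the same reporter.

2. Collect wild type as well, and keep mutants with only the cDNA transgene to look for leaky expression.

3. Match the embryos by stage, stain them together and measure the same segments before you learn the genotypes. Average the axons within each embryo.

4. Calculate the mean for wild type (W), mutants with driver and reporter (D), and mutants with driver, reporter and cDNA (R). Since rescue means longer axons here, report R − D with its confidence interval. The fraction restored is (R − D)/(W − D).

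5. To learn whether the driver matters, compare mutant siblings with and without it, all carrying the reporter and none carrying the cDNA. Your antibody stain lets you image both identically. Decide beforehand on the smallest rescue you would care about. A driverless baseline is adequate if the confidence interval for their difference stays within that amount in both directions.

6. If the siblings fail that test, keep D as the baseline and try another motor neuron driver, since partial recovery could reflect correction of the driver's contribution alone.

If you have too few embryos for the sibling test, put them into D and R, and base your answer on that difference.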